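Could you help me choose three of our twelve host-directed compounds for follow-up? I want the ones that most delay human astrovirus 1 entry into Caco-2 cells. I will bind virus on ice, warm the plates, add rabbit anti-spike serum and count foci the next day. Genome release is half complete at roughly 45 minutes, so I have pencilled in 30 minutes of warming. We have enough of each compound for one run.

Thirty minutes could leave too few control foci to rank anything. Although uptake precedes uncoating, astrovirus can need about two hours to half-escape serum, or one with a monoclonal. Metapneumovirus can need only minutes, so timing must match your virus, cells and antibody.

First run vehicle alone, adding your serum at 0, 30, 60, 120, 180 and 240 minutes. Divide foci by no-serum counts, confirm almost none survive at zero, and add points if needed to bracket 0.5. Screen at that crossing, normalizing each compound to its own no-serum wells. If calibration is impossible, use two hours.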